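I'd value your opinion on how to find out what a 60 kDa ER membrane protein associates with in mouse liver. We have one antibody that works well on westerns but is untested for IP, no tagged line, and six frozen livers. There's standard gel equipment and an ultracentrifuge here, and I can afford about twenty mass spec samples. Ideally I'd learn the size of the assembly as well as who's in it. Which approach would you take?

I'd use blue native westerns for size and co-IP with mass spectrometry for membership, provided the antibody passes a pilot. Twenty samples is enough for a replicated IP but only a coarse migration profile.

1. Use one liver for optimisation. Homogenise in cold buffered 250 mM sucrose with protease inhibitors, clear at 1,000 and 10,000 g, then pellet microsomes at 100,000 g for an hour. Blot every fraction, since ER can be lost in the early pellets.
2. Compare digitonin at 4 and 8 g/g protein with DDM at 1 and 2 g/g, for 30 minutes on ice. Clear at 100,000 g for 20 minutes and blot 30 to 50 µg from a 3 to 12% native gel. Choose the mildest condition giving good extraction and a discrete band, with an SDS-treated sample to locate the monomer. Bound detergent and lipid make the size approximate.
3. Test the IP in that detergent with 2 to 5 µg antibody per mg of protein. Blot input, unbound and eluate, looking for depletion. Crosslink the antibody to the beads and use a light-chain-specific secondary, because heavy chain runs close to your target.
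4. If it works, run specific and control IgG pulldowns from four livers, using eight samples and leaving one liver spare. Keep detergent in the washes.
5. Spend six more on the native band and its two flanking slices from two livers, and reserve the rest. Your best candidates will both enrich in the IP and peak with your protein. Confirm them by reciprocal IP.

If the antibody won't IP, separate the extract on a 10 to 30% glycerol gradient containing detergent, then run the peak on blue native. Analyse six slices across the band from each of three livers. Comigration is weaker evidence, but antibodies against the candidates can then test it. The gradient also gives a rough size if your antibody fails on native blots, since you can follow the fractions by ordinary western.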